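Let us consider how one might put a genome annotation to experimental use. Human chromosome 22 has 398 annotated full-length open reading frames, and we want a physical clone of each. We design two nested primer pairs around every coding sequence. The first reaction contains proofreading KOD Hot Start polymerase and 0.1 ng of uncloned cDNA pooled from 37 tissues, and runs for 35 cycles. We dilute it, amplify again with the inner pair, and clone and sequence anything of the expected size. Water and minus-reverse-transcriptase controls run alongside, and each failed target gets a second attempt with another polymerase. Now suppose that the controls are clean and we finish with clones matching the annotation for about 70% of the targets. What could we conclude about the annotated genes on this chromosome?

The main thing I would weigh is whether pooling dilutes scarce or tissue-restricted transcripts out of reach. As a rough estimate, 0.1 ng of cDNA contains a hundred million molecules. A transcript making up ten parts per million in just one of 37 tissues would still contribute a few dozen copies. Nested PCR can recover that, so your collection should extend well beyond abundant, widely expressed genes. Dropout becomes plausible around one part per million in a single tissue, especially for long, incompletely reverse-transcribed messages. That could explain some failures, but it cannot undermine a sequenced success.

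Genomic DNA could also mimic a transcript, particularly for single-exon genes. However, your clean minus-reverse-transcriptase controls argue against this, and correctly joined exons provide further evidence for the spliced genes.

You could therefore conclude that about 280 of the 398 annotated reading frames exist in transcripts with the predicted coding structure, and that the annotation is good enough to guide cloning directly. Treat 70% as a lower bound on its accuracy, since the remaining 120 or so may be long, GC-rich, very rare or misannotated. The clones do not establish that the proteins are made, or that the annotated isoform is the dominant one.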